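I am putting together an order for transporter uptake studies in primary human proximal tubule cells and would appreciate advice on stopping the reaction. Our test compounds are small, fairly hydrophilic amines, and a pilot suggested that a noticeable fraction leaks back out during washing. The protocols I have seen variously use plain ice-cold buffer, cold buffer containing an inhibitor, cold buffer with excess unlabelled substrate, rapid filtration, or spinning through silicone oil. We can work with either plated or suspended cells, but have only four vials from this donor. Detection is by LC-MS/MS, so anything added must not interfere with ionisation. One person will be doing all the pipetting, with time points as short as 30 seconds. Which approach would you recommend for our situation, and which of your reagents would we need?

I'd use plated cells and ice-cold buffer containing an inhibitor, which suits one pair of hands and scarce cells. I don't supply reagents, but you only need collagen-coated 48-well plates, HEPES-buffered HBSS, quinidine, LC-MS grade methanol and internal standards.

Stagger the wells, aspirate, and wash twice with cold 100 µM quinidine to slow transporter-mediated leakage. Rinse once with plain cold buffer, finishing within about 15 seconds, then extract in 80% methanol. Check that quinidine elutes away from your analytes.

First, compare one, three and five washes with and without inhibitor, ideally on cheaper cells. If leakage persists, switch to spinning through oil, which avoids washing but makes 30 seconds awkward. Filtration uses more cells, and unlabelled substrate would swamp your measurement and can accelerate efflux.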